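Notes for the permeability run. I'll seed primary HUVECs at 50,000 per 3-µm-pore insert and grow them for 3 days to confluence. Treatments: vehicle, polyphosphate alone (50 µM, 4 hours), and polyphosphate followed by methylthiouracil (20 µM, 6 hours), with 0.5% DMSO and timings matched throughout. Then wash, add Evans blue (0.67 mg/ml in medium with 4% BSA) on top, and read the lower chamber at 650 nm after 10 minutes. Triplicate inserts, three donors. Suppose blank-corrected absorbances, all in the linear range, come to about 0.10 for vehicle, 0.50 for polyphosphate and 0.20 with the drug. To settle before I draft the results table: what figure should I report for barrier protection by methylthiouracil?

I should report about 75% inhibition of the polyphosphate-induced increase in permeability. Polyphosphate raises absorbance by 0.40 above vehicle, and methylthiouracil removes 0.30 of that, so protection is (0.50 − 0.20)/(0.50 − 0.10) = 75%. Dividing by 0.50 instead gives 60%, but that is the fall in total leakage, which includes the normal baseline flux.

Could toxicity from methylthiouracil be posing as protection? Damaged endothelial cells retract, lose their junctions and detach, which lets more albumin-bound dye through. The drug lowers dye passage, so toxicity pushes the wrong way to explain the result and, if present, would make me underestimate the benefit. DMSO and timings are matched, and the readings are in the linear range, so the subtraction is valid.

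For the table, I'll average the triplicate inserts, calculate protection separately for each donor, and give the mean and standard deviation with n = 3. Alongside the 75%, I'll list permeability relative to vehicle as 5-fold with polyphosphate and 2-fold after methylthiouracil.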